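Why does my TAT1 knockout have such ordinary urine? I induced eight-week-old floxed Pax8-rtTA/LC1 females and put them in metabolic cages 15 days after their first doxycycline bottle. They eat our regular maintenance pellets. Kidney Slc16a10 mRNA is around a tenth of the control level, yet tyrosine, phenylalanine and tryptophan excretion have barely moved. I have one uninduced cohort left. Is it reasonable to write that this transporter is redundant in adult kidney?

Renal transporters can outlive their messages by weeks, and cortex may be the slowest region to lose them. Your mice might still have had most of their TAT1, so redundancy is a premature conclusion.

Give the remaining cohort five weeks. Supply age-matched knockouts and controls with doxycycline (2 mg/mL in 2% sucrose) from day 0 to 10 and again from day 28 to 30. Put half of each group on 40% casein and half on isocaloric 18% casein by day 28, since a heavier load can expose losses that regular pellets hide. Acclimate them to cages over days 32–34, feeding for 16 hours from lights-off. Sample urine over days 35–36, and measure beyond the aromatics, as partner exchangers can suffer too.

Above all, demonstrate protein loss in those same mice. Blot membranes from dissected cortex apart from medulla, and co-stain sections with B0AT1 to identify proximal tubules. Cortical depletion, calculated as 1 − (normalized knockout signal/normalized control signal), should approach 90%.

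Five weeks is extrapolated from LAT4 and is not a proven minimum. Pilot blots at two, four and five weeks would settle it for TAT1.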